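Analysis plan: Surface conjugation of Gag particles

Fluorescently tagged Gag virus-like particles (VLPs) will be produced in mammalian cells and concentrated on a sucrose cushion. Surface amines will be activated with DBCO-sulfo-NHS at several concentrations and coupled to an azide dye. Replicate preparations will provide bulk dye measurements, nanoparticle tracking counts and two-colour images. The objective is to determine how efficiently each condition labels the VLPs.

The primary endpoint will be double-positive particles divided by all Gag-positive particles, with peaks more than about 200 nm apart scored separately. Bulk signal will not rank the conditions, because co-purifying extracellular vesicles (EVs) can be far more reactive than VLPs. An average of hundreds of dyes can coexist with only a few percent of VLPs being visibly labelled.

For each condition, we will test whether EVs alone account for the dye. Their fraction will be f = 1 − (Gag-fluorescent count/scattering count). Mean dyes per particle, M, will be corrected with a control lacking DBCO. Dyes per EV, E, will come from mock-transfected material matched for culture history, EV concentration and reaction conditions, on the assumption that it represents co-produced EVs.

VLP loading will be estimated as (M − fE)/(1 − f), with replicate errors propagated. An interval spanning zero will be reported as no demonstrated VLP labelling. We will also compare spot brightness, since apparently negative VLPs may hold tens of dyes.

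Evidence for the imbalance comes from one production system, so our own measurements will decide. If both analyses point to EVs, we will consider EV carriers or genetic display.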